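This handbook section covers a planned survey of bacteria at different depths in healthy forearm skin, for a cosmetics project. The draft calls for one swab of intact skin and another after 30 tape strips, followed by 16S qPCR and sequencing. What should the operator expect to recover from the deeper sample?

It may yield only background. On healthy buttock skin, roughly 15 strips can make bacterial DNA undetectable in swabs, so treat this as a risk on forearms.

1. Pilot 0, 5, 10, 15 and 30 strips in three to five people, because laboratories get different results and counts may not transfer.
2. Give each depth its own patch, since swabbing can alter later samples.
3. Include swab, tape and extraction blanks in the qPCR to establish background.
4. Profile the surface and the deepest level that consistently beats the blanks, because composition requires DNA above background.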